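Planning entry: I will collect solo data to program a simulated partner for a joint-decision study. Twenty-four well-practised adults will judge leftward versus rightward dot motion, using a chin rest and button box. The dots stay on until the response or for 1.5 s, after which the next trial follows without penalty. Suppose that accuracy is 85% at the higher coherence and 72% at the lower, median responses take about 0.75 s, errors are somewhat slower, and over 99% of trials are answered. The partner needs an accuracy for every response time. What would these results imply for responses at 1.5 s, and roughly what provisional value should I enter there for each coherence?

The overall accuracies mostly describe responses near 0.75 s, so carrying them out to 1.5 s assumes that accuracy is independent of time. That holds for simple diffusion with fixed bounds and constant drift, but our slower errors argue against it. Either evidence quality varies between trials, or people accept less evidence as time passes, or both.

The omission rate helps us choose. A fixed-bound process with a 0.75 s median and about 0.35 s of sensory and motor delay has a long tail, leaving roughly 10% of trials unfinished at 1.5 s. We have under 1%. A longer motor delay would narrow that gap, but the natural reading is that practised participants lower their criterion as the deadline approaches. They need no explicit penalty to do so, since wanting to answer each trial is enough, though results on this effect differ between labs. Button timing errors are far too small to matter.

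If the criterion has nearly collapsed by the deadline, the trials still running are those whose evidence has hovered around zero. Longer viewing then buys us very little, because trials with useful evidence have already ended. Our overall log odds of being correct are about 1.7 and 0.9. If the final criterion is a fifth of its typical height, these become 0.35 and 0.19, or 59% and 55%. Late trials should also have weaker drift, and halving it brings us to about 54% and 52%. Attention lapses would push the same way. So few responses will land there that the endpoint will remain largely an extrapolation.

We should treat responses at 1.5 s as close to guesses, entering about 54% for higher coherence and 52% for lower, with both curves declining smoothly to those values. A substantial decline is very likely, while the near-chance endpoint is a moderately confident forecast.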